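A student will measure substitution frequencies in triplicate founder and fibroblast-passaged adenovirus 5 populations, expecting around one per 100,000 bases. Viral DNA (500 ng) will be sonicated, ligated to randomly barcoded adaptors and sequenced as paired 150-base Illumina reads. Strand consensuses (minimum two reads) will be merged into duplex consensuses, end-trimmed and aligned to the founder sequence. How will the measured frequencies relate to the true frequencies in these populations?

The measured frequencies should closely match the true ones, because the original molecules are barcoded before amplification.

Two reads per strand might seem too few to exclude sequencing errors. However, a false duplex call needs the same error at the same position in at least four reads, covering both strands. At roughly one error per thousand bases per read, that is of the order of one in a trillion or less. An early PCR error can corrupt one strand's consensus, but the other strand will disagree, and trimming removes most end-repair artefacts.

The background is therefore far below one per 100,000, and both founder and passaged estimates should be accurate within counting error.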